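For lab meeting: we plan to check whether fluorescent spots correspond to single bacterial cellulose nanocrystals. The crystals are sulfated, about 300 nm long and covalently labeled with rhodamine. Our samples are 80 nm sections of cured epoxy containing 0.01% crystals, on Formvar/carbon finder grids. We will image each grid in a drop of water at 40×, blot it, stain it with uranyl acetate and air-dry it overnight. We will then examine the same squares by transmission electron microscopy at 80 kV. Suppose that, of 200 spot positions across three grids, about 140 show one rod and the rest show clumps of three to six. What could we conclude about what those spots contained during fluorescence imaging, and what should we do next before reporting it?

The electron micrographs are taken after wetting, blotting, staining and drying, so the first issue is whether the crystals could have moved since fluorescence imaging. Loose nanocrystals on a grid could detach or be drawn into clumps as water recedes. These are held in cured epoxy, which those steps do not dissolve, so the clumps were already present. Slight section shrinkage in the beam would not assemble them either.

The light might instead have come from free dye or resin autofluorescence. However, the label is covalent and all 200 positions contain rods despite the low loading, which argues against both unrelated fluorescence and serious misregistration. Several crystals can easily fit within one spot at 40×, but that is precisely what the electron images resolve.

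Cellulose has little contrast against epoxy, and uranyl acetate may reveal exposed rods better than buried ones. Some undercounting is therefore possible. If invisible rods were common, though, a fair share of fluorescent positions should appear empty, and none does.

Sectioning limits what one rod means. A 300 nm crystal fits within an 80 nm slice only when lying nearly flat, so some rods will be segments, perhaps with former neighbors in the next slice. Cutting preceded both observations, however, so both microscopes examined the same material. This affects extrapolation to the whole block, but leaves the question about spot contents intact.

The supported reading is that about 140/200 = 70% of spots contained one resolvable crystal or crystal segment during fluorescence imaging, while 60/200 = 30% contained three to six. The approximate 95% sampling margin is 2 × √(0.7 × 0.3/200), or 6.5 percentage points. Confidence is high that the clumps were real and that a spot cannot be assumed to be a single crystal. No further experiment is needed before reporting these proportions for the sections examined.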